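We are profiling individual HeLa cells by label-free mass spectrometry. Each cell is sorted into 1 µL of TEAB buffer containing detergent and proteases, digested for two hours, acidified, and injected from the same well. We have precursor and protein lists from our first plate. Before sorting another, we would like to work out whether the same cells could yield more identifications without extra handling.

Identifications arise when spectra match predicted peptides. Disulfide-linked or oxidized cysteine peptides have unexpected masses, so they go unmatched. Recovering them requires free thiols, so include about 1 mM fresh dithiothreitol (DTT) in the mix. Thiols reoxidize mainly when deprotonated, so prompt acidification to pH 2 after digestion preserves them. Alkylation therefore becomes unnecessary, and it follows that the search must have fixed carbamidomethylation turned off. Precursors may rise by roughly a fifth. Because laboratories report mixed results, compare size-matched cells with and without DTT, disabling match-between-runs.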